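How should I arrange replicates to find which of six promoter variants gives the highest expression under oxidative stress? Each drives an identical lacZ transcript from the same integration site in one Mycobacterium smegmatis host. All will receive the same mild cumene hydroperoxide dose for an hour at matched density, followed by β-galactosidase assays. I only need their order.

Copy number is the usual worry, but a shared integration site takes care of it.

Your reporter does share a cell with a chemical that could impair it, and that can make expression read low. Oxidants can lower β-galactosidase activity, probably by damaging the enzyme, which is why comparisons between different agents need mRNA or prior tests on preformed enzyme and an unregulated fusion. To upset a ranking, though, the loss must differ between the things ranked. Your strains make the same enzyme under one mild treatment, so any loss should scale them all similarly.

Go ahead with the ordinary assay. Grow at least three independent cultures of each variant, including all six on each day. Subtract background, normalize to protein, and compare specific activities with day as a blocking factor, treating variants that you can't distinguish as tied.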